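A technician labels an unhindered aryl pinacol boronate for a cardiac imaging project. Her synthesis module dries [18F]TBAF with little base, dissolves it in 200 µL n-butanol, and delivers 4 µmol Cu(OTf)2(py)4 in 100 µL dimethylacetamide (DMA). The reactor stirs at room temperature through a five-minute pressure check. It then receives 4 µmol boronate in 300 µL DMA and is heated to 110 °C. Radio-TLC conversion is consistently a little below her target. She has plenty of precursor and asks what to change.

**1. Most people would first try more precursor. Is that sensible here?**

Yes. Her loading is low, material is plentiful, and the n-butanol:DMA ratio is already a suitable 1:2. She should run replicates at 4, 7 and 12 µmol with equimolar copper, holding the volumes and sequence fixed, and adopt the lowest loading that reliably meets her target.

**2. When would that choice waste material, and does this apply to her?**

It can waste material when boronate is present before copper and fluoride have had time together. That order can cost about half the conversion at low loading, so the first remedy would be to stir those two for five minutes at room temperature. Her module already does this during its pressure check. She can take her loading curve at face value.

**3. What should she settle before routine production?**

She should pick the heating time t, in minutes, that maximizes conversion × 2^(−t/109.7). She should also confirm identity by HPLC co-injection and use an authentic standard to show that the protodeboronated arene separates from her product.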